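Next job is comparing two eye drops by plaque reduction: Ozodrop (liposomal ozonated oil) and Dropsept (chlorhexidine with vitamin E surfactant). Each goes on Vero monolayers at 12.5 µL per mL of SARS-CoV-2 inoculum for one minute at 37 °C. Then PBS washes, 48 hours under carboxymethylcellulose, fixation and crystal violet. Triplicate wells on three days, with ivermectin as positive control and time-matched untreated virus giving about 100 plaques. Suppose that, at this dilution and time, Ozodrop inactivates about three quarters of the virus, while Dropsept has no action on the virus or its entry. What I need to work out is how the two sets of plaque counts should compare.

Adding 12.5 µL per mL dilutes each product about eightyfold. The main concern is that an antiseptic could injure the Vero cells, reducing plaques without acting on the virus. Assuming a typical eye-drop strength of roughly 0.02% chlorhexidine, the cells would see about 2.5 µg/mL for one minute before washing. Rapid membrane damage generally needs tens of micrograms per mL or more, while injury at a few micrograms per mL takes hours or days. The surfactant and ozonated oil, both formulated for the eye, are equally diluted. Toxicity would have to disable a substantial fraction of the monolayer to distort the comparison. That is unlikely at this exposure, and extensive cell loss would show in the crystal violet stain.

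The brief contact also means that only a small fraction of the virus attaches, since adsorption normally takes tens of minutes. However, the untreated wells share that limit and still yield about 100 plaques. With roughly a hundred infectious events among hundreds of thousands of cells, nothing saturates, and counts remain proportional to surviving virus. Washing reduces the dissolved products by further orders of magnitude, leaving little to act during the 48 hours under overlay.

Ozodrop should therefore give about 25 plaques per well, a reduction of 75% or 0.6 log, while Dropsept should give about 100, indistinguishable from untreated virus. Counting noise of roughly 5 and 10 plaques per well, respectively, is small beside this fourfold difference.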